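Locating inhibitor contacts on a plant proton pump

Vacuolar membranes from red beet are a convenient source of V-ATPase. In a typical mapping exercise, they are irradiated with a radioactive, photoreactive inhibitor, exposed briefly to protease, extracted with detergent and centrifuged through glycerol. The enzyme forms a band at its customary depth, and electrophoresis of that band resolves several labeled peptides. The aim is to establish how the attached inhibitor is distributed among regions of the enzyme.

A map drawn from these peptides alone may omit a major labeled region and exaggerate all the others. After cleavage, a piece can leave the complex in detergent without appreciably slowing it. If departed regions carry a fraction f of the label, shares measured in the main band must be multiplied by (1 − f). Were half the label to leave, every apparent share would be double its true value.

To find f, analyze the entire gradient, including the pellet, from samples labeled with and without excess inhibitor. Determine the identity of each competable peptide by sequencing or mass spectrometry, because the light fractions can hold both pump fragments and other labeled proteins. Sum the competable signal for each pump fragment, scaling aliquots to whole fractions, and compare recovery with undigested enzyme.

Fragment loss has little direct documentation and should be tested for each preparation. A digest of labeled, purified enzyme applied straight to a gel helps reveal missing peptides, provided purification has not changed labeling or cleavage. Until f is known, report only the distribution within the recovered complex.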